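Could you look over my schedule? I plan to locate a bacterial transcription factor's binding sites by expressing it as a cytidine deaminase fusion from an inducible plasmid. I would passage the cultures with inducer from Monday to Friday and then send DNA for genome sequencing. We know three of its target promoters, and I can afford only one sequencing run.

Make 24 h your default, because Friday's cells may give less signal. In glycosylase-deficient Pseudomonas aeruginosa, promoter editing by LasR–AIDΔ peaks at about a day and drops with continued induction and passaging. Your fusion's timing could differ.

Freeze pellets from three independent induced cultures at 12, 24, 36 and 48 h. Sanger-sequence bulk PCR products from two or three known promoters that show editing. If editing drops by more than the replicates vary, spend your run on the peak pellets. Otherwise, submit the earliest pellets that reach maximal editing.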